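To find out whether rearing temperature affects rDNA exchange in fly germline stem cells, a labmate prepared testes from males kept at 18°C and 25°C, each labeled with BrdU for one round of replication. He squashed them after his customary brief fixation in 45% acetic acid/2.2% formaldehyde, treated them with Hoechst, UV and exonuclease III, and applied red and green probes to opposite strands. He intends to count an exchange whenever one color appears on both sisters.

A color shared by both sisters indicates exchange only when probe binding depends on BrdU. His fixative can break that dependence within minutes, probably through acid damage that lets the enzyme attack either strand. He should prepare fresh testes from both temperatures, fixing for 4–5 minutes in 13% acetic acid/4% formaldehyde. The artifact has not been quantified, so he has no correction to apply to the old slides. Fully processed, BrdU-free testes must be essentially blank before he counts, and lingering signal calls for testing still less acid.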